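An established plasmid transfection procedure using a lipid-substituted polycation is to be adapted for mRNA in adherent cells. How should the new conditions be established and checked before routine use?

Keep the plasmid procedure as the starting point, but reoptimize the polymer ratio, dose and readout time. mRNA needs no nuclear entry, degrades more easily and may be released differently from the polymer, so the DNA optimum may not transfer.

1. Obtain a capped, polyadenylated GFP mRNA, preferably with modified uridine and low double-stranded RNA content to limit innate immune responses. Store single-use aliquots at minus 80 °C and use RNase-free materials.
2. Check binding by agarose gel retardation across several polymer to RNA mass ratios. Complete retention gives a lower limit for the screen, but keeping particles dispersed can take more polymer than binding does.
3. In 24-well plates at 60 to 80% confluence, test half, one and two times the plasmid ratio against 100, 250 and 500 ng mRNA, extending the range if needed to cover two, four and eight times the binding threshold. Form complexes in 50 µL of the established serum-free diluent for 15 to 20 minutes, then add them to 450 µL medium. Size each ratio by light scattering at that point, since even strongly positive complexes can aggregate.
4. Include untreated cells, naked mRNA, polymer alone, the original plasmid procedure and a commercial mRNA reagent.
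5. At 24 hours, measure percentage positive, median fluorescence, viability and cell number. Among dispersed, well-tolerated preparations, choose the lowest dose that meets the experimental need, preferably where neighboring conditions also work.
6. Follow that condition at 6, 24, 48 and 72 hours, since mRNA expression usually begins and fades earlier than plasmid expression.

If only the commercial reagent works with the mRNA, try a low-salt HEPES diluent, a wider ratio range or four hours of exposure in reduced serum. If neither reagent works, check RNA integrity. Toxicity with polymer alone calls for less polymer or shorter exposure, whereas toxicity with both mRNA formulations suggests an RNA dose or purity problem. If a low ratio is both brighter and more toxic than higher ones, aggregates may be settling onto the cells, so raise the ratio. To check, remake the low ratio at about pH 5.4, with a buffer-only control, and look for smaller particles and recovered viability.

Before routine use, repeat on three separate days with fresh complexes and confirm with the intended transcript, since length can shift the optimum. Record mixing order and pH, holding time, passage range and acceptance limits, such as viability above 85%, and retain reference mRNA aliquots for checking new polymer batches.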